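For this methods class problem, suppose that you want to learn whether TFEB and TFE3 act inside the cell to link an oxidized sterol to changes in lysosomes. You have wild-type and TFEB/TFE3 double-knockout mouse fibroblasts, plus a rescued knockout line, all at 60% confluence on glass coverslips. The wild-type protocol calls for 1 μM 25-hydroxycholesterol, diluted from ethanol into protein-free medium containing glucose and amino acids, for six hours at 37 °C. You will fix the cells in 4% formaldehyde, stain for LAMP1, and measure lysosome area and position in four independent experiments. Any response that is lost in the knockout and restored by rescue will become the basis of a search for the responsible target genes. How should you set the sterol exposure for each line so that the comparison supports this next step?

My first inclination is to give all three lines the wild-type exposure, since changing the dose along with the genotype would confound them. But a gene search will rest on this, so I want to consider whether equal treatment could produce a misleading loss of response.

Could the lines see different amounts of available sterol? There is no albumin or lipoprotein in the medium to bind it, and confluence is matched. Some may stick to glass or plastic, but that should be alike in identical wells with equal volumes.

Could the knockout fail to take it up? TFEB and TFE3 regulate endocytic and lysosomal functions, so this would worry me if the sterol arrived in lipoproteins. Rescue would restore delivery too, making an uptake defect look like a signaling defect. Here, though, 25-hydroxycholesterol is supplied free, and it crosses membranes readily without endocytosis or lysosomal processing. Six hours is long compared with that equilibration, so I see little reason to adjust doses to match uptake.

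Might the medium itself activate these factors? Glucose and amino acids are present, which removes the main starvation triggers. Serum withdrawal could still shift lysosomes, as might ethanol, but both are shared by a vehicle control. The knockout may also start with a different lysosome area or distribution, so I need to compare each line's change from its own baseline.

What if the knockout clone happens to handle sterols oddly for unrelated reasons? Then restoring the missing factor should not restore the response, and it would fail the stated criterion. Titrating each line to an equal lysosomal effect would be worse, because it could erase the very difference I am seeking.

I would therefore use the same exposure for every line: 1 μM 25-hydroxycholesterol for six hours at 37 °C in the same protein-free medium, each alongside its matched ethanol control. I would compare the sterol-induced changes across genotypes, with the four experiments as the replicates. If these factors are required, I expect the response to shrink in the knockout and return with rescue. I cannot know that outcome beforehand, but I am confident that identical dosing is the right test.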